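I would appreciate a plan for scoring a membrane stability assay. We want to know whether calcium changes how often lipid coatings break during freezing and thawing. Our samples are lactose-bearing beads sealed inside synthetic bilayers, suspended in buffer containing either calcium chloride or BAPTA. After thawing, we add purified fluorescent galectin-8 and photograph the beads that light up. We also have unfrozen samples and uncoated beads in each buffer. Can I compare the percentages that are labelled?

Yes, those percentages are a suitable readout. BAPTA becomes a concern inside living cells, where galectin-8 recruitment can rely on local Ca²⁺ signals and damage is better compared using galectin-3. Your assay involves purified protein binding directly to exposed sugar, which needs no calcium.

Use the uncoated beads as positive controls and set one intensity threshold. For each buffer, subtract the percentage labelled without freezing from the percentage labelled after thawing. Compare those increases across independent bead preparations, keeping samples from the same preparation paired.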